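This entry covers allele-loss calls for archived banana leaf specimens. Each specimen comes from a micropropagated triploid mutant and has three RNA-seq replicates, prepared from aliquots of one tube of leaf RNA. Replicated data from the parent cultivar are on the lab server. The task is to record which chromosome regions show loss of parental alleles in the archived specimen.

Requiring agreement can hide deletions when replicates come from different plantlets or organs, which may contain different cell lineages. These libraries share one extract, so use the ordinary consensus.

1. Select sites heterozygous in every parental replicate, because only these can reveal loss.
2. Check coverage in each library, because shallow sampling can miss an allele.
3. Keep losses supported by all three libraries, because disagreement here is technical.
4. Pool the counts and plot them by position, because added depth sharpens the fractions.
5. Confirm in DNA before recording a deletion, because allele-specific expression can look similar.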